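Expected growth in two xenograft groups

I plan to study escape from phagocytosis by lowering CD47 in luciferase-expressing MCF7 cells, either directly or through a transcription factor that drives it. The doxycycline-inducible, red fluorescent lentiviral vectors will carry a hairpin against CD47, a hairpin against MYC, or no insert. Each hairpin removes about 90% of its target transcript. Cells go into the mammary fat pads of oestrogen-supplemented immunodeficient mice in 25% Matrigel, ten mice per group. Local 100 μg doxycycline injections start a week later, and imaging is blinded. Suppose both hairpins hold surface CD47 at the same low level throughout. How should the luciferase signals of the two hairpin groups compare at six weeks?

Let's start with what the camera sees. Luciferase light reports living, metabolically active tumour cells that luciferin can reach. A cell that was eaten and a cell that was never born leave the same gap in the signal. With surface CD47 matched, we have given both groups roughly the same loss of protection from macrophages, so we need to ask what else changes cell number.

Could the hairpins simply be toxic? Strong hairpin expression can hit unintended transcripts or crowd the microRNA machinery, and the empty vector doesn't control for that. But both groups carry a hairpin, so any general burden is largely shared. It would take a substantial, sequence-specific effect to separate them, and we have no particular reason to expect one.

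The intended target is a much bigger concern. MYC drives ribosome production, metabolism and cell-cycle entry, and it is a central route by which oestrogen makes MCF7 cells proliferate. Removing 90% of its transcript should slow them severely. Let's imagine that phagocytosis contributes nothing at all. The CD47-knockdown tumours would grow much like controls, while the MYC-knockdown tumours would still stall. As a rough illustration, losing just three doublings over five weeks of induction gives an eightfold gap.

So we should expect the MYC group to be clearly dimmer than the CD47 group at six weeks, probably severalfold or more, despite identical CD47 levels. That difference would not show that MYC loss causes more phagocytosis. To isolate the part that runs through CD47, we would restore CD47 from a MYC-independent promoter in the MYC-knockdown cells and see how much growth returns. We should also compare growth with and without doxycycline in macrophage-free culture, include a non-targeting hairpin, and measure tumour proliferation and engulfment directly.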